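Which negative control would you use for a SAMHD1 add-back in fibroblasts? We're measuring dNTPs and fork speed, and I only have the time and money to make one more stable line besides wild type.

I'd use catalytically dead H206A/D207A, in the same vector and with the same tag as wild type. It disrupts metal binding in the active site, making it a safer negative than allosteric mutants such as D137A or interface mutants, which can look inactive when purified yet lower dNTPs when overexpressed. That may not hold in every system, so check any control's pools in your own cells. Your untransduced SAMHD1-deficient parental cells provide the no-protein baseline without another line.

Expect dNTPs with H206A/D207A to stay near parental levels, but fork speed may not follow, because SAMHD1 also promotes MRE11-dependent fork processing independently of dNTP hydrolysis. Rescue by both proteins would suggest a noncatalytic role. Rescue by wild type alone would support a dNTP effect, although this mutation may also affect nucleic acid binding. If separating those roles is your main aim, choose K312A, which should lose dNTPase activity while retaining fork resection. Avoid T592 mutants, which still hydrolyze dNTPs.

If you haven't made the wild-type line yet, use doxycycline-inducible lentiviral pools, so each has its own uninduced control. Titrate both to roughly the SAMHD1 level of normal fibroblasts, induce for 48 hours, and give the parental cells doxycycline too.

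Compare passage-matched cultures at 50 to 70% confluence, using 20-minute CldU and IdU pulses and about 150 fibers per condition in each of three experiments. Include an EdU well each time, because a change in S-phase fraction alone can shift bulk dNTPs.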